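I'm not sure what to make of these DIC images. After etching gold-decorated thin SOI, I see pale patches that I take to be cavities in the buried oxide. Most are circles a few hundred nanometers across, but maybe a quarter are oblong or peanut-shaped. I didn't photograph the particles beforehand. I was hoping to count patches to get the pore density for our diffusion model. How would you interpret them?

The circles are most likely single cavities, and the oblong or peanut shapes are neighboring cavities that have merged. HF passes through each pore and etches the oxide evenly outward, so two nearby pores give an oval, and a wider pair gives a peanut. At this size you're near the optical resolution limit, so some pairs may just be blurred together. DIC distortion would affect all the patches in the same direction.

You can still count them. Score circles as one pore and elongated patches as two, or by their lobes. If a quarter are doubles, that gives about 1.25 pores per patch. Very close pairs will still look round, so treat this as a likely underestimate, and calibrate it by SEM on a few dozen patches of both kinds.

That will also reveal any slits, which can leave oblong cavities too. With too much peroxide, gold can cut sideways through thin SOI even in an HF-rich bath. Count slits separately, since they pass more than round pores. If you find them, lower the peroxide to about 16 to 20 mM next time, keeping the HF concentrated.

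Keep pore density and cavity density separate in your model, since two pores sharing a cavity empty it up to twice as fast as one would for the same volume.

Next time, take dark-field images before etching, near a scratch you can find again. Unusually bright or redder spots suggest gold clusters, which call for fresh, low-salt suspension. If the particles are simply crowded, dilute them three to five times.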